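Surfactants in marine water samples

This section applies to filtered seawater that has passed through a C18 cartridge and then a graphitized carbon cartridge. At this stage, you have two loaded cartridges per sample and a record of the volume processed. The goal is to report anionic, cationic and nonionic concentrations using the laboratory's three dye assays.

1. Elute into separate vials and never pool them. C18 favors anionics and carbon favors cationics. When mixed, anionics mask cationics, and cationics inflate nonionic readings.
2. Dry each eluate and redissolve it in a measured volume of ultrapure water, because the calculation needs that volume.
3. Run all three assays on both extracts against each cartridge's blank, because separation is incomplete.
4. Combine only the numbers, since these cannot interfere. For each class, report (C₁V₁ + C₂V₂)/V_sample, where C and V are each extract's concentration and volume.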